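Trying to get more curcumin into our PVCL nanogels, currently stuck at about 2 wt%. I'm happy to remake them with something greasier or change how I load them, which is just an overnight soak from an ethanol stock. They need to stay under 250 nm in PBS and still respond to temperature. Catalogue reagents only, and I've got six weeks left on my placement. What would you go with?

I'd change the loading first, because in a soak much of the curcumin can precipitate before it reaches the gel. Swell 20 mg of freeze-dried nanogel in 2 mL of ethanol containing 1, 2 or 3 mg of curcumin, leave it for a few hours, then evaporate to a thin film. Rehydrate overnight in cold water and add concentrated PBS last. Around 5 wt% is a reasonable target, though not guaranteed. If the film won't redisperse, drip the ethanol mixture into ten volumes of stirred cold water instead and evaporate the ethanol.

Remove free crystals with a brief, gentle spin while cold, and run a control without polymer so you don't count suspended curcumin as loaded. Measure loading by extracting a weighed, dried portion into ethanol and reading at about 425 nm, sampling before you add PBS. Work in dim light and avoid long dialysis, since curcumin leaks out and also degrades quickly at pH 7.4. If you currently soak or wash in PBS, that alone could be costing you.

As a fallback, start two greasier batches in the first week so they can dialyse while you test loading. I'd use your usual recipe with 5 and 10 mol% N-tert-butylacrylamide, which is cheap and adds hydrophobicity while preserving the temperature response. Feed it in over about half an hour, as it reacts faster than vinylcaprolactam, and increase the surfactant if the particles come out large.

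The catch is that the comonomer, curcumin and salt all tend to lower the transition temperature and encourage clumping. Check the loaded particles by DLS in PBS from 15 to 45 °C. If they aggregate, remake them with about 2 mol% PEG methacrylate of 1,000 to 2,000 g/mol.

Choose by the end of week three, taking the highest loading that stays under 250 nm and free of crystals for 48 hours. That leaves two weeks for triplicates and release measurements, and one for writing up.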